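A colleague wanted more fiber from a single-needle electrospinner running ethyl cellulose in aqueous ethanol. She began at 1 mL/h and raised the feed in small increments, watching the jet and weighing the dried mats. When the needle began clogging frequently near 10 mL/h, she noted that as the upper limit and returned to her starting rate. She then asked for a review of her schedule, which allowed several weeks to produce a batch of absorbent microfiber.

Stopping at the first instability is standard practice, but it assumes that faster feeding can only make matters worse. For this solution, the troublesome range can end in steady spinning at 100–150 mL/h. The fibers there are porous, free of beads, and more consistent than those from her starting rate. They may escape landing wet because losing ethanol precipitates the polymer before drying is complete.

She should resume at 30, 60, 100, and 150 mL/h, tolerating interruptions at the lower two. A suitable starting point is 20% low-viscosity polymer in 8:2 ethanol/water by weight, with a downward 22 G needle, 15 kV, and a 20 cm gap. The work requires a fume hood, a grounded collector, and a sufficiently strong pump. A cone that sinks into the needle while jetting steadily is a good sign.

After vacuum-drying, weighing, and imaging ten-minute samples, she should select the fastest dependable rate that leaves separate, unbeaded fibers. Weeks could shrink to hours, at some cost in mat strength. Support comes from only one formulation and rig, so she should repeat her best run before rescheduling.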